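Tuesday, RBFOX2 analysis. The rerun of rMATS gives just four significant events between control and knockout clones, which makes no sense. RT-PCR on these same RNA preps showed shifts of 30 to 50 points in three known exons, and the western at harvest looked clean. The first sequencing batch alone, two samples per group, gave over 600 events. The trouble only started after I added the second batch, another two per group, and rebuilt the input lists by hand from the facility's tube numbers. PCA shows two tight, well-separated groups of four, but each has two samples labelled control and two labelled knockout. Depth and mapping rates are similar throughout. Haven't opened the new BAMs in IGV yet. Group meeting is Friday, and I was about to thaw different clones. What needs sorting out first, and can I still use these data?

My best bet is that I reversed control and knockout for the second batch when I rebuilt the lists, so the data should be usable. Each rMATS group would then hold two of each genotype, cancelling the differences. Sample identity comes first, and the other clones can stay frozen.

The alternative is a strong batch effect, which would also give two clusters with mixed labels, though it would be unlikely to erase shifts of 30 to 50 points. Today's checks should separate them:

- I'll colour the PCA by batch. A swap predicts that each cluster contains first-batch samples with one label and second-batch samples with the other. A batch effect predicts one batch per cluster.
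- I'll open all eight BAMs in IGV at the guide site and genotype them from the reads. RBFOX2 counts are only supporting evidence, since frameshifted transcripts can escape decay.
- I'll compare per-sample inclusion of the three known exons with the RT-PCR from the same preps.
- I'll trace each path in b1.txt and b2.txt through the facility's sheet to my tube labels.

If the genotypes confirm a swap, I'll record the correction, generate the lists by script from one sample sheet and rerun with fresh output and temporary directories. Relabelling needs that independent evidence, because clustering alone would be circular. Running batch two alone with its current labels is a useful cross-check, as the original hits should appear with reversed signs.

If the labels are right and the clusters are batches, I'll check strandedness, library preparation and read length. rMATS discards reads that don't match the specified length unless I allow variable lengths. Then I can analyse the batches separately and keep concordant events, or include batch as a covariate in DEXSeq or LeafCutter.

Any sample that looks mixed or can't be identified gets dropped and remade from the stored RNA. For Friday, the first batch plus RT-PCR is a sound fallback if the corrected run isn't ready.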